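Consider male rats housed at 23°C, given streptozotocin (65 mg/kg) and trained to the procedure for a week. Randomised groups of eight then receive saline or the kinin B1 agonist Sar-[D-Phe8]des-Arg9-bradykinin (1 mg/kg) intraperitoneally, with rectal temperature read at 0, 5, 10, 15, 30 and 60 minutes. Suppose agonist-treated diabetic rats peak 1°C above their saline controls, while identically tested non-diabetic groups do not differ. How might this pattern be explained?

The obvious reading is that diabetes has made the rats responsive to B1 stimulation. B1 receptors are scarce in healthy tissue but are induced by hyperglycaemia, oxidative stress and inflammatory cytokines, giving this peptidase-resistant agonist a target that normal rats largely lack.

Handling could undo that reading, since injection and repeated rectal probing can themselves warm a rat by several tenths of a degree or more. To explain the result, however, that stress would have to fall selectively on the diabetic rats given agonist. The animals were trained and randomised, and their saline controls underwent the same injection and six readings. Those controls also share any diabetic change in resting temperature, stress sensitivity or heat loss at 23°C. The 1°C difference is measured on top of all these effects. A generally pyrogenic or irritant solution should also have affected the non-diabetic rats.

The straightforward reading holds. The agonist causes hyperthermia in streptozotocin-diabetic rats, most plausibly through newly induced B1 receptors whose activation increases heat production or reduces heat loss.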